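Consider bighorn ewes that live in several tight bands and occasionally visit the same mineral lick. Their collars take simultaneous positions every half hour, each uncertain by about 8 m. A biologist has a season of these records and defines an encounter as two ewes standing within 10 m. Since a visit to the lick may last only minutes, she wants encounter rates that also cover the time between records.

The position error is nearly as large as the encounter distance. A fix equals true position plus error, so a continuous-time movement model, fitted to fill the gaps, may shift it by metres.

Let the recorded separation vector between two ewes be r, and their fitted shifts be a and b. Their predicted distance is d = |r + a − b|. Separate fits do nothing to make a equal b. If |r| is 8 m and each ewe shifts 2 m outward, d becomes 12 m and the encounter disappears. Neighbouring predictions are strongly correlated, so all thirty minutes may fail together.

Now count each half hour once if any predicted minute is close. Then predicted count = raw count + windows gained − windows lost. Losses cannot exceed the raw count, so near-strangers mostly gain, whereas band-mates can lose more than they gain.

It follows that she should calculate both daily rates for every pair, sort the changes within and between bands, and inspect d at observed encounters. Predictions serve to find rare links, with raw rates reported beside any erased ones. This mechanism is likely but unconfirmed, and thinning simulated band tracks would test it.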